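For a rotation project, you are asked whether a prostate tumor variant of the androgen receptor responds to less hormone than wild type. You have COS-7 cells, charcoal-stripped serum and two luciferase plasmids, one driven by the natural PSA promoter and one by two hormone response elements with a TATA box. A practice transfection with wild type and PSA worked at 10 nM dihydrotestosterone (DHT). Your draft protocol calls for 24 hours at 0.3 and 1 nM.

**1. What should you expect from wild type on PSA at the drafted doses?**

Expect little or no induction, roughly twofold at best. Tight DHT binding suggests that most of the signal should survive dilution, but this promoter can need far more hormone than binding implies. Nearly all of its 10 nM response may arise above 1 nM.

**2. Which plasmid better suits the question?**

Choose the two-element construct, which should respond well at 1 nM. On PSA, receptors with different sensitivities could both sit at baseline and look identical. Keep PSA for confirming the variant at doses that activate it.

**3. How can you tell whether this applies to your cultures?**

You have to test it, because agreement between laboratories is incomplete. Give both reporters vehicle and 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM, then fit separate Hill curves with unconstrained slopes. If PSA responds at 10 nM but stays flat where the other reporter is already induced, the promoter is the likely cause.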